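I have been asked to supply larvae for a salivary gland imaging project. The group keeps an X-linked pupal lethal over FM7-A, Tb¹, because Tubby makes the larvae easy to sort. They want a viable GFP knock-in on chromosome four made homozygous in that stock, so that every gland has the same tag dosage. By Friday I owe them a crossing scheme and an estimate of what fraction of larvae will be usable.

Before calculating fractions, I should check that the fathers can exist. FM7-A is really an X;4 translocation. Ts(1) carries Bar and Tubby, while the essential X tip and rDNA ride on an unmarked fourth, Ts(4). My tagged balancer males would therefore be Ts(1)/Y; Ts(4)/GFP. A second tagged fourth would displace Ts(4) and kill them. Their brothers carrying the lethal never breed, so this stock cannot become fixed, and tag dosage would keep varying.

Could I sort larvae from an unfixed stock? I could not promise Mendelian proportions. Females lacking Ts(4) may survive poorly, and its rDNA might steer it away from the Y in meiosis. That is unmeasured, so I would need pilot counts for each sex.

Changing balancers is cleaner. I will cross stock virgins to fluorescent FM7c males and keep the non-Tubby daughters, which are lethal/FM7c. They may still hide Ts(4), but bringing in the knock-in and making it homozygous will remove it. I must check that the group can distinguish the balancer's fluorescence from their tag.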